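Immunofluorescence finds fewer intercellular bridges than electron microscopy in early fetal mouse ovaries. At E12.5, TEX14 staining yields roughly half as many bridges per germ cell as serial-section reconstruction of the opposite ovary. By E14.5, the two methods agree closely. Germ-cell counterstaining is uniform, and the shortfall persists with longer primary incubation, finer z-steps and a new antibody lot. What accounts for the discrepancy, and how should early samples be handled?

The likeliest explanation is bridge maturation. TEX14 accumulates after bridges form, so it labels only about half at E12.5 but nearly all by E14.5. Counting it alone can therefore mimic a rise in connectivity. Your controls also argue against penetration, sampling or antibody lot problems.

For early samples, costain RacGAP (RACGAP1), which marks bridges before TEX14 arrives, with TEX14 and a germ-cell marker, plus tubulin to flag recent divisions. With the TEX14 channel hidden, count RacGAP rings joining two germ cells, confirming each in 3D because midbodies and remnants also stain. Then score TEX14, counting partial rings as positive. Report bridges per germ cell and the TEX14-positive fraction separately at every age.

RacGAP counts should approach your electron microscopy counts, although staining cannot prove that a ring is open or will persist. Correlative light and electron microscopy on a few TEX14-negative pairs is the decisive structural test. If a gap remains, check two alternatives:

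- Electron microscopy may include transient cytokinetic connections, which are common while germ cells are dividing. Rescore the existing reconstructions, separating bridges with dense microtubule bundles or midbodies from open, stable-looking ones. If the excess disappears, the methods were counting different structures.
- Epitopes may be masked in early bridges. Compare lighter fixation, such as 2% paraformaldehyde for 30 to 60 minutes, with citrate retrieval, keeping E14.5 tissue as a control. Recovery of the missing rings would support this.

Until RacGAP is validated in your hands, use electron microscopy as the E12.5 reference and report existing counts as "TEX14-positive bridges". Avoid applying a twofold correction, because the detected fraction changes with stage and may vary with the antibody, and record tail somite number to match embryos.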